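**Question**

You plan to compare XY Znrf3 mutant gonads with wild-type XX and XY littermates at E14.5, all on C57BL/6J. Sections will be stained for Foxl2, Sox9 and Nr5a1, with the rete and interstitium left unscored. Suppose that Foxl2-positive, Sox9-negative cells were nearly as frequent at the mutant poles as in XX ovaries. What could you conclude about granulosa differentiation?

**Model answer**

The obvious worry is that C57BL/6J testes commit late and look relatively feminised, but the controls share that background.

The real weakness is that identity rests on a staining pattern whose meaning was learned in normal development. Under abnormal conditions, other populations can adopt the pattern and be counted as the intended type. Rat fat stromal cells given Sox10, for example, acquire the oligodendrocyte marker O4 without fully converting, so O4 overrates their reprogramming.

Here the result would establish ovarian marker expression at the poles. Inferring near-normal granulosa numbers would overstate it, because this mutant has relatively few granulosa cells and a greatly enlarged population of supporting-like cells.

Those cells can express Foxl2 and appear to extend from the rete into the poles, so the exclusions leave them in the count. I would add Pax8, setting the cutoff from negative-control background because Foxl2-rich supporting-like cells express little of it. I would then calculate the percentage of somatic cells with and without the Pax8-positive cells, reading the gap as ambiguity rather than strict limits. This scheme is unvalidated, and no known marker cleanly separates the types. A firm proportion would require single-cell RNA sequencing of individual gonads, clustered with both controls.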